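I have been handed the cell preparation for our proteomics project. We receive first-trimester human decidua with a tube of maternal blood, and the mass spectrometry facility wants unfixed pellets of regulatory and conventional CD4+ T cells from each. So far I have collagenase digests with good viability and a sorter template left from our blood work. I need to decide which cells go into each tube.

Each protein profile averages whatever my gate admits. At term, some decidual Tregs express CD127, so I will try CD25-high CD26-low regardless of CD127, reserving CD25/CD127 gating for blood. My conventional tube should take CD25-low/intermediate cells broadly, below a gap. That includes PD-1-high cells, since those lacking FOXP3 are probably ordinary effectors.

Evidence is thin, labs disagree, and my tissue is earlier in gestation. I will first stain spare digests from several donors for FOXP3 and Helios, comparing both Treg gates for purity and the share of double-positive cells captured.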